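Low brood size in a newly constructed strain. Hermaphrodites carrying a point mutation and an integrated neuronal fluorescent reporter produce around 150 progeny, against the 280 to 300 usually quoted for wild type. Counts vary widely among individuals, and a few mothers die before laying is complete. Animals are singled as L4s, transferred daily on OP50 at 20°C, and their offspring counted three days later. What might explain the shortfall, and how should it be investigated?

The early deaths make an egg-laying defect my best bet, since mothers whose eggs hatch internally die before finishing their broods. Check whether the dying animals contain larvae, and recalculate the mean without them. If the survivors approach 280, early death explains the shortfall. If not, fertility or embryo survival is also affected.

The possible sources, likeliest first, are these.

1. The reporter may be responsible, through its insertion site, overexpression or mutations acquired during integration. Outcross it four to six times to N2. If the defect stays with the fluorescence, use an independent integrant or a single-copy insertion. Some transgenes expressed in the HSN egg-laying neurons can disrupt their development when homozygous. If yours labels them, compare HSN morphology and egg retention with one and two copies.
2. The point mutation may cause it, alone or with the reporter. Confirm this with an independent allele, rescue or CRISPR reversion, since a linked mutation can survive outcrossing.
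3. Handling or culture conditions may be lowering the counts, in which case your N2 will also fall short. Transfer gently, check the incubator with a thermometer, and keep stocks clean and fed for three generations beforehand.

To separate these, score N2, each single strain and the combined strain in parallel, with 15 to 20 L4s each on coded plates. Transfer daily until laying stops. Count unhatched eggs 24 hours after removing the mother, and count progeny at two to three days, before the next generation appears. Recheck a day later for slow growers. Exclude animals lost to picking injury or the plate wall, but record bagging and vulval rupture as phenotypes, reporting broods with and without those mothers.

The plates will also suggest the mechanism. Adults swollen with late-stage embryos indicate defective laying, while many dead eggs indicate embryonic lethality. An early switch to unfertilized oocytes suggests a sperm problem, which mating to N2 males should rescue.

If the defect proves inseparable from a reporter you need, use the reporter alone as your control, but inspect the neurons in both strains, since the mutant may be more susceptible to damage. If one copy is harmless, assay reporter heterozygotes. For each experiment, mate reporter males to hermaphrodites lacking it, with both parents mutant (both wild type for controls), and pick fluorescent L4 daughters.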